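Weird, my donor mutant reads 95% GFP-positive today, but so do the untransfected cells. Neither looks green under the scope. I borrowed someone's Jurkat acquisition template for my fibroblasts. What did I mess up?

Almost certainly it's the template's voltages and gate. Fibroblasts are much larger and more autofluorescent than Jurkats, so ordinary negative cells land inside a Jurkat GFP gate. Your mutant matches the untransfected cells, which is what you'd expect if it's dark.

You may be able to rescue today's files. Redraw the scatter and singlet gates around the fibroblasts, then move the GFP threshold until about 0.1 to 0.5% of untransfected cells are positive, and apply that to everything. If events are piled against the top of an axis, you'll need to reacquire.

For that, run untransfected fibroblasts first. Lower forward and side scatter until they're on scale, then lower the GFP voltage until they sit low but fully visible. Check that your wild-type GFP control is on scale and clearly separated, add a viability dye, and clear any inherited compensation. If separation is poor, plot GFP against a neighbouring channel such as PE, where autofluorescence forms a diagonal that you can gate around.

If the untransfected cells still look as bright as the positive control, check that you're displaying the right detector, flush the instrument and run a fresh, unfixed sample. Once it looks right, save your own fibroblast template.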